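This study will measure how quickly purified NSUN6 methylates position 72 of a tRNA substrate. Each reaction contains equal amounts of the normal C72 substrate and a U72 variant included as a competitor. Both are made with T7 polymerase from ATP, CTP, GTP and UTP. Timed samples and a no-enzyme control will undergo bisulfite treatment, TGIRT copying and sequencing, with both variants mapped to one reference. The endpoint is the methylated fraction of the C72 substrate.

We will use the standard dilution correction. It fails when U-encoding members of a pool carry a modified uridine, such as acp3U in cellular tRNA, that TGIRT reads as C. These transcripts are made from ordinary nucleotides, so the competitor will read as T apart from routine sequencing error.

For each sample, we will calculate C/(C+T) at position 72, subtract the no-enzyme background, and divide by the C72 share, nominally 0.5 and verified in an unconverted aliquot. The result will be reported as the m5C fraction and plotted against time to obtain the initial rate.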